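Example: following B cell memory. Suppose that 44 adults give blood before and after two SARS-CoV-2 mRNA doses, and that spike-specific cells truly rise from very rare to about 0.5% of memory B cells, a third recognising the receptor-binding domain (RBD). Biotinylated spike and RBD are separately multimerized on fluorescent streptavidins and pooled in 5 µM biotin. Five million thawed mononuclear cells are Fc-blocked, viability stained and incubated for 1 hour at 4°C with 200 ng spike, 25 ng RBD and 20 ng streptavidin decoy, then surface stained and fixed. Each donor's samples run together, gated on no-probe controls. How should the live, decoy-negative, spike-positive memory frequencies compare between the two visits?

The comparison depends first on having enough cells. Five million mononuclear cells should supply roughly 50,000 to 150,000 memory B cells, so a frequency of 0.5% corresponds to about 250 to 750 spike-binding events before handling losses. That is readily distinguished from a very rare baseline population.

Nonspecific probe binding could mimic a response if memory cells became stickier after vaccination, and no-probe controls would not reveal it. However, dead cells are excluded, Fc receptors are blocked, and the decoy removes cells that bind streptavidin or reagents indiscriminately. To explain the rise, about one memory cell in 200 would have to acquire nonspecific binding to spike while still ignoring the decoy. Vaccination offers no likely route to that. Residual background is more plausibly a few hundredths of a percent at both visits, and running paired samples together keeps it comparable.

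Interference between the pooled probes is another possibility. Free biotin occupies vacant streptavidin sites and prevents antigen from being picked up by the wrong colour. Spike and RBD can compete for receptors on the same cell, but each cell carries many receptors and spike is supplied generously, so modest dimming is more likely than loss from the gate.

The live, decoy-negative, spike-positive frequency should therefore rise clearly, from near background before vaccination to about 0.5% of memory B cells after two doses. Roughly a third of those cells, about 0.17% of memory B cells, should also bind RBD. The absolute increase will be more reliable than the fold change, because the baseline contains few true events.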